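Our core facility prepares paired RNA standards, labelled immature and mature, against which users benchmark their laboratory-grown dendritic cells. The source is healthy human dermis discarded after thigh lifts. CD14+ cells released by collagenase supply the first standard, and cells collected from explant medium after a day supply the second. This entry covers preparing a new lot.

1. Remove autofluorescent events, then sort CD14+CD1c+ cells for both standards. CD14 alone admits CD1c− macrophages, which rarely emigrate, so users would be scoring cell identity as maturity.
2. Place each CD1c boundary with a fluorescence-minus-one control and accept dim positives, because culture weakens this marker slightly.
3. Bank RNA from the digest's CD14+CD1c− fraction, because its profile helps reveal macrophage carryover.
4. Before releasing the lot, digest the used explants and confirm that CD1c− cells remain there while being scarce in the medium. Findings vary between laboratories.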